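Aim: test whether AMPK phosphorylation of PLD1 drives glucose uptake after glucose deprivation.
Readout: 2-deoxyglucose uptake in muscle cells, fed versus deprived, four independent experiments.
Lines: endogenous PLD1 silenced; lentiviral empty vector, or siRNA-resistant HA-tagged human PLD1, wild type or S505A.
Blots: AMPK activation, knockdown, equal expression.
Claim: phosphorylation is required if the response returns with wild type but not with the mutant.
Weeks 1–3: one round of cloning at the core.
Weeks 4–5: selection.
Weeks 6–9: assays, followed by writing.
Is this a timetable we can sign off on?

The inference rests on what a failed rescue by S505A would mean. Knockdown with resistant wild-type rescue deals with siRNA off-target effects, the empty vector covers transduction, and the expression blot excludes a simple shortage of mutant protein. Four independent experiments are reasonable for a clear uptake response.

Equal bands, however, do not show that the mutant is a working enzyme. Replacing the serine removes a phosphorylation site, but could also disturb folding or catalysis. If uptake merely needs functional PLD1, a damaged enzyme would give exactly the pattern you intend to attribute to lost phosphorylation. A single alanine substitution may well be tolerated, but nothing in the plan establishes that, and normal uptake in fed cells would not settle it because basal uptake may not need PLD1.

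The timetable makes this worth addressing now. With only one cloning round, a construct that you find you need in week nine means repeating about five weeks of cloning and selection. What would you need if alanine did damage the enzyme? You would need a second substitution that also blocks phosphorylation but leaves resting activity intact, together with a measurement to tell the two mutants apart.

Whether alanine actually fails here is beyond what reasoning can decide. Experimental evidence on this site is limited, but it indicates that S505A can lack basal lipase activity, while S505Q can keep that activity and lose the response to glucose deprivation. Nobody has established why. That makes glutamine a worthwhile addition, although it still needs testing in your cells.

I would sign off on nine weeks only with S505Q in the first cloning order and a resting PLD assay in week six. With endogenous PLD1 silenced and expression matched, calculate mutant minus vector activity, divided by wild type minus vector activity. Take forward a mutant whose value is near one, judged against replicate scatter, and base the uptake comparison on it. If neither qualifies, these constructs cannot show that phosphorylation is required, and the write-up must wait for a replacement.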